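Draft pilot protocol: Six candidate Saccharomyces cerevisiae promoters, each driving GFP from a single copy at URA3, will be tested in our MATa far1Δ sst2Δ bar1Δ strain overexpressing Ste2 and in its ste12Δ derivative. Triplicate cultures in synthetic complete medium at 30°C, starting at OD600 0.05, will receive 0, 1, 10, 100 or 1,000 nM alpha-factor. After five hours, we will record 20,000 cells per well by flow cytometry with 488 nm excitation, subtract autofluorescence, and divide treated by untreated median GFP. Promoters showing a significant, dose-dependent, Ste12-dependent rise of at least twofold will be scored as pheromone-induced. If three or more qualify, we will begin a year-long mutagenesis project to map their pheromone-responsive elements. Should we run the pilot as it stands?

The pilot is meant to detect promoter activation, but it measures GFP per cell, which also depends on cell size and dilution by growth. The obvious concern is that arrested cells keep enlarging and accumulating GFP, and far1Δ largely removes that arrest. Pheromone degradation is limited by bar1Δ, and five hours from OD600 0.05 should not exhaust the medium. The sensitized strain may be near saturation at 1 nM, but that would flatten a dose curve without creating false positives.

Deleting FAR1 does not, however, remove the rest of the mating response. Strong, sustained signalling in an sst2Δ strain can still alter cell shape, size, clumping and growth, any of which could raise fluorescence per recorded event without specific promoter activation. Such a rise would be reproducible and dose-dependent. It could also disappear in ste12Δ cells, which lose the mating transcriptional programme and normal expression of several pathway components. The apparently independent scoring criteria could therefore all be met for the same wrong reason. Subtracting autofluorescence would not help, because the extra signal would be real GFP.

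Whether this effect reaches twofold is unknown, but even an assumed 1.5-fold general rise would carry a modest 1.4-fold response over the threshold. Because it would act on all six reporters, requiring three hits gives little protection. Nothing in the design shows what an unresponsive promoter would score, and finding out costs one extra strain against a year of mutagenesis.

The pilot should run only after adding a constitutive promoter, such as that of ACT1, driving the same GFP at URA3 in the same background across the same doses. Candidates should qualify only if their fold change is at least twice that control's. Confidence is high that the control is worth including, although inflation of the ratios remains a risk and is not a predicted result.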